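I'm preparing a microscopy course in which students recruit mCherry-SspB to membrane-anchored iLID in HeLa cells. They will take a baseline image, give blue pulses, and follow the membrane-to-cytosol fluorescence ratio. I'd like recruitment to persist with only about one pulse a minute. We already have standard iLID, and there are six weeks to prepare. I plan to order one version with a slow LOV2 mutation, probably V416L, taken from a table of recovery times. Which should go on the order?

Order three or four candidates, and choose the course construct after seeing them in cells. In the LOV2–Cre fusion LiCre in yeast, both slow and fast recovery mutations often cause pronounced dark activity, and V416L is among them. The substitutions may loosen the dark fold that holds the Jα helix. Findings vary between laboratories, and iLID is a different protein that needs its own check. If your variant bound SspB before illumination, students would have little recruitment left to watch.

1. Transfect each candidate and standard iLID in parallel, with the same SspB construct, growth time and temperature. Prepare an illuminated dish and an unilluminated dish of each.

2. Shield the cells from room light and find them using the mCherry channel. Measure the membrane-to-cytosol ratio before any blue exposure, in cells with similar expression. Record this baseline separately, because normalizing each trace to its first frame would hide existing recruitment. This comparison matters most.

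3. Apply the pulses the students will use. Reject candidates that already sit at the membrane in darkness or barely move with light.

4. Compare the remainder with standard iLID at periods of 10 and 60 seconds, with the light on for 10%, 25% and 50% of each. A slower variant should retain more recruitment under sparse light, with its advantage narrowing as illumination increases.

5. Follow the loss of membrane signal after the last pulse, and use that decay to set the class schedule. A recovery time for isolated LOV2 comes from another assay and need not match the release of SspB.

Give the students a variant only if it starts with a low membrane signal and holds recruitment across your one-minute gap. If none does both, teach with standard iLID and pulse more often.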